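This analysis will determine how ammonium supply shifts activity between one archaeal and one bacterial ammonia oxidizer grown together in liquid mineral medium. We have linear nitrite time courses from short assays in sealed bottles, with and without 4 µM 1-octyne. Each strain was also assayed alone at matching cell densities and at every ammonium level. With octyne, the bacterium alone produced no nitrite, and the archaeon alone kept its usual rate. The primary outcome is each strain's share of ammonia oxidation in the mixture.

We will partition activity by simple subtraction. At each ammonium level, the nitrite slope under octyne will be the archaeal rate, and the control slope minus that value will be the bacterial rate. Dividing each by the control slope gives the shares, with uncertainty propagated from replicates.

This calculation overstates the archaeal share when bacteria stay active under octyne, as they can in sediment. Our single-strain bottles show complete, selective inhibition under the assay conditions, so no correction for surviving bacterial activity is needed.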